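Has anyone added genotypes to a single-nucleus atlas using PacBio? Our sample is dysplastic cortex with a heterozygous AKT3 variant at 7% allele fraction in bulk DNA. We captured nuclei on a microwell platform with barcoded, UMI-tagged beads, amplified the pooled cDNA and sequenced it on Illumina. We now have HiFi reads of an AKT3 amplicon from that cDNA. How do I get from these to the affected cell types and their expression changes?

Call genotypes twice. Simply matching barcodes and taking consensuses can give implausibly many mutants. PCR chimeras are one suspected cause, and HiFi would read a chimera just as accurately as a real molecule.

For a permissive set, accept variant-spanning reads with a retained nucleus's barcode. For a strict set, also require that Illumina saw that barcode and UMI together on AKT3. Within each set, make quality-weighted UMI consensuses, then combine them per nucleus, preferably with a Bayesian genotyper.

The strict set's error rate is not established, so check both against bulk DNA. With n molecules per genotyped nucleus, expect a mutant fraction near 0.14 × mean(1 − 0.5^n), or 7% to 14%. If you get several times that, raise your read and UMI thresholds.

Name carrier types from the strict set alone, leaving thinly covered types unresolved. Within carrier types, use the permissive set for power in expression tests, and verify effect directions with strict calls. Do not automatically delete mutant microglia that pass strict calling. Labs differ on whether they exist, so genotype DNA first, ideally from single nuclei.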